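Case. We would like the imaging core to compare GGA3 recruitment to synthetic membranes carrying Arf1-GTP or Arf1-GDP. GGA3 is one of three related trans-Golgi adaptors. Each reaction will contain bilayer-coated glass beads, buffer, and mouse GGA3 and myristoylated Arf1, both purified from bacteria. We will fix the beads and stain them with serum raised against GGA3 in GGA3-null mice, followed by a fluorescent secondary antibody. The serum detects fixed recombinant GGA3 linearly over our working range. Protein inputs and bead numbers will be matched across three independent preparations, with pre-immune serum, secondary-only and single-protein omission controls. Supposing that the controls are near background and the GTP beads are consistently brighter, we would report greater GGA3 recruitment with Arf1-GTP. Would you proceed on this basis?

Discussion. What gets written down is fluorescence per bead. To produce it, GGA3 has to bind the membrane, survive fixation and be recognized by the serum, which the secondary then detects. I want to know whether GTP could raise that signal without raising bound GGA3.

My first thought is cross-reactivity, since serum against GGA3 might recognize its two relatives. But these reactions contain only defined components, and bacteria make no GGA proteins, so neither relative is there to be stained. Antibodies against bacterial contaminants, or against Arf1 itself, could matter because GTP puts more Arf1 on the membrane. However, that would light up the beads lacking GGA3, and those are near background. The pre-immune and secondary-only controls likewise dispose of general antibody stickiness.

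Could GGA3 simply aggregate or stick to bare patches of glass? Then I would see it without Arf1, and I am told that control is near background too. Matched inputs and bead numbers across three preparations make a consistent loading accident implausible.

Could Arf1 binding make each GGA3 molecule stain more brightly? I would worry about that with a single conformation-sensitive antibody. Serum raised in null animals should recognize many sites, though, and it detects the fixed protein linearly over the working range. Arf1 covering some sites would, if anything, shrink the difference. For exposure of sites to explain the result, equal amounts of GGA3 would have to sit on the GDP beads largely hidden from the serum, which seems far-fetched.

Finally, some of the effect may come from greater membrane association of Arf1-GTP, rather than tighter binding to GGA3 per Arf1 molecule. I know that to be part of how myristoylated Arf1 works, and either route is recruitment. The proposed statement makes no claim about affinity.

None of these alternatives holds up against the design, and I am confident that brighter beads would mean more bound GGA3. I would proceed as planned and report greater GGA3 recruitment with Arf1-GTP.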